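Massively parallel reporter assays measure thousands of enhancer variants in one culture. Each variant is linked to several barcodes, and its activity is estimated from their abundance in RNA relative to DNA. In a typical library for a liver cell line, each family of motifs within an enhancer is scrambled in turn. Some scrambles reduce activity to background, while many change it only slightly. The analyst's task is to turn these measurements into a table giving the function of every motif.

Single scrambles cannot fill in that table. An essential motif may activate, or it may keep a repressor at another motif from acting. In the latter case, scrambling the repressor's motif does little and can even lower activity slightly. Sorting motifs by the sign of their effects thus overcounts activators and misses repressors. The deciding measurement is whether a second scramble revives the dead enhancer.

1. Pair each essential motif, A, with each apparently unimportant motif, B, whose factor is present in the cell line. Give priority to factors that repress elsewhere.

2. Put the intact enhancer, both singles and the double in the same library. Keep doubles whose parent single is inactive, since these are the informative ones. Check that scrambles spare overlapping predicted or footprinted sites.

3. Compute RNA/DNA ratios and normalize them to shared reference constructs within each replicate. Analyze different cell types separately.

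4. Calculate D1 = B scramble − intact and D2 = double − A scramble, estimating uncertainty from independent transfections.

5. Read the two together. A D1 near or slightly below zero with a clearly positive D2 indicates that B represses and A counters it, possibly while also activating. If both are positive, B behaves as an ordinary repressor opposing A. If the double remains inactive, A may activate or may counter something untested. If the double dropped out of the library, enter both roles as unresolved.

6. Test directness by measuring all four variants with and without overexpression of B's factor. Added repression should emerge when A is scrambled, provided measurable activity remains, and vanish in the double. A response that persists without the B motif is probably indirect.

The experimental support for this arrangement comes from reporters of one fly enhancer, so only your own doubles can show how frequent it is in your library. Label motifs rather than proteins until the binding factors are independently identified.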